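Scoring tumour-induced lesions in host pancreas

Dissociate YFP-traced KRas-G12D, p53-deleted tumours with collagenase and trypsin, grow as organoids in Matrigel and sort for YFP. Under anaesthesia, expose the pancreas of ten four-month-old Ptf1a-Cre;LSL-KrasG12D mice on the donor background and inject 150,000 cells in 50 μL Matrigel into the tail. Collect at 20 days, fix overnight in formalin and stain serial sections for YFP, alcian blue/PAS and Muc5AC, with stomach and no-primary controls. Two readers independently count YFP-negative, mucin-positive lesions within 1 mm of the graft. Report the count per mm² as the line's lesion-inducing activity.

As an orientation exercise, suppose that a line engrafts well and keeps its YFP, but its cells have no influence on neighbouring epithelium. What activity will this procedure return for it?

The hosts are Ptf1a-Cre;LSL-KrasG12D mice, which by four months have already developed their own pancreatic intraepithelial neoplasia (PanIN). These lesions are YFP-negative and stain for alcian blue/PAS and Muc5AC, so they meet the scoring criteria exactly.

Surgery can add to them, because injury promotes metaplasia and PanIN formation in Kras-mutant acini. Twenty days is long enough for this, and the needle track and Matrigel lie within the area scored. Organoid culture cannot contribute through the cells' behaviour here, since they are assumed to have no influence. The staining controls and second reader will only confirm that the lesions are real.

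The procedure will therefore return a positive, possibly substantial, activity for a line whose true activity is zero. The value will reflect spontaneous plus injury-induced lesions and will vary between mice.

To measure induction, randomise age-matched littermates to cells or Matrigel alone, score equivalent regions of the tail blind, and report the excess over the sham group with its confidence interval. An inert line should then score near zero.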